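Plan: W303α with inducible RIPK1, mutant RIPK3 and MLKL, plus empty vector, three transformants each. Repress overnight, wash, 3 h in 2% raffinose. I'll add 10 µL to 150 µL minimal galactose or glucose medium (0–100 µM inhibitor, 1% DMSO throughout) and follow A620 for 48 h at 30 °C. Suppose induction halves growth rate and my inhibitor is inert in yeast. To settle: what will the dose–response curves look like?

I picture a cell coming out of overnight glucose with its GAL promoters repressed. Washing and three hours in raffinose relieve that repression, so it can begin making the three proteins within a few hours of meeting galactose. It brings along only about 0.13% raffinose, which does not block induction. In glucose it switches off again. It meets 1% DMSO in every well, so any solvent burden is the same at every dose.

I wonder whether it is still inhibited when I measure it. Over 48 hours, cells with lower expression or a broken construct gain an advantage. Rare escapers would need many generations to take over, however, and the well allows only several doublings. They might lift the late part of a curve, but an inert compound gives them no extra advantage at any dose.

The cell also eventually runs out of food. Controls may plateau while induced cultures catch up, so a 48-hour reading could shrink the gap. Since I am following A620 throughout, I can use exponential growth rates and avoid that problem.

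Taking inert to mean that the compound affects neither the yeast nor the expressed proteins there, I expect flat dose–response curves from 0 to 100 µM. In galactose, the three-protein strain will sit at about half the empty-vector growth rate at every dose. In glucose, both strains will give flat, nearly overlapping lines, probably somewhat above the galactose control. There will be no rescue and no EC50 to fit.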